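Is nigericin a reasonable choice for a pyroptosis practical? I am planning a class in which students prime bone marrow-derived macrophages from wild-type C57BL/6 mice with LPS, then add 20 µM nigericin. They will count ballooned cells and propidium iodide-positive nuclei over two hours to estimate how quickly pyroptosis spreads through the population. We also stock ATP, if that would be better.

Yes, nigericin suits this class. The time to worry about it is when you classify death by shape in mouse macrophages lacking gasdermin D. Those cells can swell after nigericin even though their apoptotic caspases are active, whereas ATP makes them shrink and fragment. That finding varies from lab to lab, so people using such knockouts should compare the two triggers themselves.

Your cells are wild-type. They have gasdermin D, and they undergo pyroptosis with either trigger, swelling and taking up propidium iodide (PI). The ballooning your students will count is the very process you want to show, so changing to ATP would not make the interpretation any safer.

Prime with 100 ng/mL LPS for three hours and have 0.1 µg/mL PI in the medium. Give each group an LPS-only well to measure background death. Have them photograph the same fields at regular intervals from stimulation, then plot the swollen and PI-positive fractions against time. Run the practical with 20 µM nigericin as planned.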